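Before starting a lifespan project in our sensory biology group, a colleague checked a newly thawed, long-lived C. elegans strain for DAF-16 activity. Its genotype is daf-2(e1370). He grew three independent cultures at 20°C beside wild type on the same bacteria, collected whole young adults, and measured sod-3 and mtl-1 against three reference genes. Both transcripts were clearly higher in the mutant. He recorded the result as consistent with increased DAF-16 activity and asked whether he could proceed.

A hasty verdict that his panel is too narrow would send him back to repeat a sound experiment. That objection applies to sensory mutants such as daf-10, which can need daf-16 for longevity while leaving sod-3 and mtl-1 uninduced in young adults. In those animals, the signature lies mainly in lowered DAF-16-repressed genes, and measuring induced genes alone risks a false negative.

His strain, however, carries a mutation in daf-2, the insulin/IGF-1 receptor gene. Reduced signaling through this receptor lets DAF-16 enter the nucleus, and sod-3 and mtl-1 are established reporters of that response. The usual analysis applies, and the review only needs to confirm its steps.

1. Check that the two strains were collected at the same developmental stage, since daf-2 animals can develop more slowly.
2. Check that the primers have similar, near-ideal efficiencies, that controls without template or reverse transcriptase are clean, and that the reference genes are stable across strains.
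3. Average the technical replicates. For each culture, subtract the mean reference Ct from the reporter Ct to obtain ΔCt.
4. Subtract the mean wild-type ΔCt from the mean mutant ΔCt to obtain ΔΔCt. The log2 fold change is −ΔΔCt, and the fold change is 2 raised to that value.
5. Compare the strains using ΔCt values, with independent cultures as the replicates, and report each gene with a confidence interval.

If these routine checks hold, his notebook entry stands and he can begin the lifespan project. He needs neither extra repressed targets nor a genome-wide profile to confirm this strain's expected behavior. Should he later want to show directly that the rise requires DAF-16, he can compare a daf-16; daf-2 double mutant with the daf-16 single null and confirm that the induction shrinks.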